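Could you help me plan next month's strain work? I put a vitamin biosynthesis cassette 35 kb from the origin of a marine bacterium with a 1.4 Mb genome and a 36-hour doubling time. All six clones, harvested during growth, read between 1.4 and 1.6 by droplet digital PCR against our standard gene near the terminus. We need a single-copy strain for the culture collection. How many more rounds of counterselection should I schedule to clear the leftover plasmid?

Schedule none yet. Ongoing replication can make one origin-proximal copy read this high. Your small genome and slow growth offer no guarantee, since forks may be slow too.

Retest the extracts against a single-copy neighbor within 10 kb, outside the homology arms and vector. Using λ = −ln(negative/total droplets), report λ_insert/λ_neighbor. In replicate wild-type cultures at the same stage, measure native site/neighbor as your baseline and neighbor/terminus to check this explanation. Deposit a clone that matches baseline after confirming the locus by sequencing. Investigate plasmid only if readings stay reproducibly higher.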